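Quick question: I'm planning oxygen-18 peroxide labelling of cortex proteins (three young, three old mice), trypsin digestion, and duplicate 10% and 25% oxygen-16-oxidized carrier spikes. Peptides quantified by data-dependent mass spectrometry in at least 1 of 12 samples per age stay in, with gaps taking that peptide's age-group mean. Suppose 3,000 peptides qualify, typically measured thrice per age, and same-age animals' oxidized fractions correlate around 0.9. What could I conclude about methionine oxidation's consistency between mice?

Let me start with how much of that table would be measured. A typical peptide has three values among twelve samples, so about 75% of the entries are filled in, and within an age group they all get the same number. A few such gaps would hardly affect a correlation, but here any two samples would share an identical imputed value for over half their peptides. Both would have real measurements for only about 5%.

Could that alone get you to 0.9? Imagine the measurements were pure noise, with no agreement between mice. The means of three values would still differ from peptide to peptide, and you would be copying those differences into every animal. As a rough calculation, that gives correlations around 0.6 between individual samples, and close to 0.9 once you average each mouse's four samples. The duplicates and two carrier levels don't help, because their gaps receive the same means.

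I'd go back to the unfilled data and compare each pair of mice using only peptides measured in both, reporting how many there are. Then I'd compare the differences between mice with those between technical duplicates. If the overlap is too thin, targeted or data-independent acquisition would give more complete measurements.

As planned, you couldn't conclude that methionine oxidation is consistent between mice. It may be, but the imputation could produce about that correlation even if it weren't.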